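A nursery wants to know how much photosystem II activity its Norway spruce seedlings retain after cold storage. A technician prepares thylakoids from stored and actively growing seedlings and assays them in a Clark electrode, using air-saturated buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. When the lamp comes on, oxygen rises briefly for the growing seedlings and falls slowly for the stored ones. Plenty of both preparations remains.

**1. Have the stored seedlings lost all activity?**

These traces cannot tell us. Spruce thylakoids, like pine, consume oxygen in the light, which can conceal production. Acceptors should not be trusted to prevent this, and dark subtraction cannot correct it.

**2. How should both preparations be remeasured?**

Remove the oxygen that feeds uptake. Bubble nitrogen through the acceptor-containing buffer in the closed chamber until it reads zero. Add thylakoids in darkness and bubble back to zero, because the addition brings in oxygen. Stop the gas, seal without bubbles, and promptly illuminate for 60 seconds. Fit the early linear rise, before oxygen accumulates. Drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives net µmol O₂/mg chlorophyll/h. Record the net 60-second yield too.

**3. What needs checking in spruce?**

The evidence for purging comes from Scots pine, so compare matched aliquots with and without it. Lower traces in air indicate interference. Spruce thylakoids can also stick to the electrode membrane. If they do, membrane-inlet mass spectrometry with 10% H₂¹⁸O separates production (mainly mass 34) from consumption (mainly mass 32).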